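Under bright blue light, an artery carrying the light-gated channel ChR2 contracts almost fully even when a drug has blocked its native calcium channels. Calcium probably enters through ChR2 instead. Force alone cannot tell you which entrance was used, so an effective drug looks feeble.

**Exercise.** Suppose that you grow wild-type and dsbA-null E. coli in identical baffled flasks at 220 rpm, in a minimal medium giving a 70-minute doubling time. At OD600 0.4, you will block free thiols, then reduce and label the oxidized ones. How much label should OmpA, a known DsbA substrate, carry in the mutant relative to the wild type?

**Solution.** One pathway is removed and only accumulated product is measured, so any second supplier will shrink the apparent defect. DsbA matches the blocked channels, label matches force, and plentiful oxygen matches bright light, since it permits disulfides to form without the enzyme, probably by air oxidation.

The size must be looked up: unassisted OmpA oxidizes with a half-time near five minutes. A simple model leaves only 5/(5 + 70), or 7%, reduced. Expect much of the label to remain, inviting the mistaken verdict that OmpA hardly uses DsbA.

Identical flasks do not prevent this underestimate. To expose the dependence, also grow both strains from thin inocula in completely filled, sealed 15 mL screw-cap tubes. Quench in ice-cold 10% TCA immediately on opening, and compare strains within each oxygen condition. Mutant OmpA should lose far more label in the tubes.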